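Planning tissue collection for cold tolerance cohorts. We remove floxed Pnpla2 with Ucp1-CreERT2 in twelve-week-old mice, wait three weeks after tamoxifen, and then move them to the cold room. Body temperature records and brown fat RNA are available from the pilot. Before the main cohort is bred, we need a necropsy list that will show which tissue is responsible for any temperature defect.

1. Build the list from a Rosa26-tdTomato cross with our driver. Choosing organs for their relevance to thermogenesis would skip the choroid plexus, where this line can recombine sparsely without any mRNA change in hypothalamus, striatum, liver or muscle.
2. Reproduce the cohort's age, injections and temperatures, since promoter activity depends on conditions. Check background in Cre-negative mice and leak in uninduced carriers.
3. Search widely under the fluorescence stereomicroscope, then identify cells in sections, including ventricles with intact plexus.
4. Collect every positive site individually from floxed mice and assay Pnpla2 excision, because fluorescence only nominates candidates.
5. Measure Pnpla2 mRNA in white fat after cold. It may stay normal despite browning, because Cre and tamoxifen must coincide.
6. Use a second driver or local deletion if an additional site could explain the defect.
7. Report the choroid plexus by name, even if unexamined, so readers know the claim's limits. Support for this exception is sparse and does not establish gene loss there, which step 4 tests.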